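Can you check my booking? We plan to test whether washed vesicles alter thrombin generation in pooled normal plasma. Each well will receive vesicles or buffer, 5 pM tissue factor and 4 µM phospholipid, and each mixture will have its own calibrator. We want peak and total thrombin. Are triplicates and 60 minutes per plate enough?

Vesicle turbidity might distort fluorescence, but your matched calibrators correct for that.

Run length becomes a trap when a tiny stimulus meets a natural inhibitor and the response drags on. Vesicles used as the sole trigger are held back like this by tissue factor pathway inhibitor. Their curves often remain unfinished and repeat badly unless it's blocked with antibodies, in plasma collected with minimal contact activation.

That needs a weak trigger, however, and yours is the standard 5 pM tissue factor with ample phospholipid. Normal plasma responds to it within minutes and finishes comfortably inside an hour, inhibitor and all. Book the 60-minute runs, use the pool untreated, and keep your triplicates, with vesicle and buffer wells on the same plate.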